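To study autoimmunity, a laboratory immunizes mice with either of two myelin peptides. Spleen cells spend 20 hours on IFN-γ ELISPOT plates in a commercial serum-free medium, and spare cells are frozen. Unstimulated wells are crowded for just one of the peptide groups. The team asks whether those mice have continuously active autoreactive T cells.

Replate each mouse's cells in both the commercial medium and base RPMI without serum, albumin or substitutes, using no peptide, irrelevant peptide and matching peptide. RPMI suffices for 20 hours.

This follows from how spots form. Immunization determines what cells recognize, and the well supplies possible stimuli, including medium proteins. One myelin peptide could thus create reactivity to the medium that the other does not. Thawed aliquots share their history, so a difference between them points to the medium. If background returns only in the commercial product and matching-minus-no-peptide counts hold up in RPMI, call it medium-dependent and switch both groups.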